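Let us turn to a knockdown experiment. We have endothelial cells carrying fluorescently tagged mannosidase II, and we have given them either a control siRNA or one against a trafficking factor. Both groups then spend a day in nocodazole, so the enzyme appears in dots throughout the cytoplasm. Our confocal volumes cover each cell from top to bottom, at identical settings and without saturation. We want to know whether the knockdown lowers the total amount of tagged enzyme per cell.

One dot in a nocodazole-treated cell can contain two mini-stacks. In endothelial cells, that may be true of about half the dots, although laboratories disagree and you would want to check your own cells by electron microscopy. If we wanted enzyme per mini-stack, averaging over dots could put us about 50% too high. We would have to count one stack for roughly every 0.6 μm of dot length and divide the summed signal by that total.

But look at what we were asked for. It is the amount per cell. Two stacks contribute the same light to that sum whether they sit together or apart, and the number of stacks never enters the calculation. Even if the knockdown changed the pairing, that alone would leave the total untouched.

So we do the ordinary thing. Outline each cell, subtract background, and add up the fluorescence through its whole volume. Average those totals within each independent experiment, and compare knockdown with control across experiments. You have no need to measure any dot lengths.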